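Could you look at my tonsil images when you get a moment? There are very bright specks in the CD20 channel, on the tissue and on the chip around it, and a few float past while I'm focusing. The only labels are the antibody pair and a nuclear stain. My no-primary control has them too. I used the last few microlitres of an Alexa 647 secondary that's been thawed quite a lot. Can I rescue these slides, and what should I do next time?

These are almost certainly aggregates of the secondary antibody. They appear without primary, sit on bare chip and float, and the dregs of a repeatedly thawed tube are where clumps collect. The slides are probably rescuable.

Float the coverslip off in PBS without sliding it, then wash three times for 10 minutes in PBS with 0.05 to 0.1% Tween 20, rocking gently. Rinse in PBS and remount in fresh medium under a clean coverslip. Try the no-primary control first to check that the section stays attached. The floaters should go, but some stuck specks will remain, and harsher washing risks the tissue.

If CD20 still shows clear membrane rings in the follicles, choose the cleanest fields and mask the remaining specks by size and brightness, using one rule for samples and controls. Exclude their halos too, and set your exposure on the cells. If specks cover the cells you need to measure, stain fresh sections, since adding more secondary won't remove them.

Next time, use a new vial. Spin it at 10,000 to 15,000 g for 10 minutes at 4 °C and pipette from the top. Dilute to around 2 to 4 µg/ml in blocking buffer passed through a 0.22 µm filter, stain in a humid chamber so nothing dries, and wash three times for five minutes. Store the stock dark in single-use aliquots, or at minus 20 °C in 50% glycerol if the supplier allows, and leave the last few microlitres behind.

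Before using more tissue, put the new diluted secondary on a blank coated chip, wash and image it, with a buffer-only chip alongside. If both are speckled, replace the blocking buffer and mountant and check your chip cleaning. If only the antibody chip is, spin the working dilution as well or try another lot.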